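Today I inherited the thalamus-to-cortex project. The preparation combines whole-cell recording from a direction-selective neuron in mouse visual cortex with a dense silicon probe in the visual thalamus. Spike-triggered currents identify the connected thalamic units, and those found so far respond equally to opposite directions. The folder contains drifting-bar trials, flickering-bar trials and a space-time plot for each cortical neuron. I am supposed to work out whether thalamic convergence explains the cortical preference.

My first impulse is to sort the cortical plots by tilt, but that would only find kinetic gradients. Each bar recruits overlapping thalamic fields, and the summed current obscures their shapes however good the clamp is. Units with identical kinetics might build almost as much selectivity from unequal sizes, orientations or surrounds. My central dataset therefore has to be a full space-time map of each connected unit.

I'll fix the cortical preferred direction first and keep only well-isolated units, because merging two could masquerade as one broad field. I need independent black and white bars perpendicular to that axis, narrow enough to resolve a thalamic center. Pilot responses will set the update interval within 20–200 ms. I'll add orientations to distinguish elongated fields from large ones and record until the two halves of the data agree.

For each unit, I'll average firing after bar onset by position in 20 ms bins. The central position gives kinetics, the peak-time profile gives half-maximum width, and the flanks give surround strength, extent and timing. Then I'll regress each on field position along the preferred axis, grouping by cortical cell and mouse.

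What should flashes and motion show? If kinetics matter, preferred motion should meet slow units first. If size matters, it should meet small fields first, with similar flash kinetics throughout and longer motion responses toward the exit. So I mustn't dismiss a seemingly backward duration gradient. Orientation should turn from perpendicular to parallel, while surrounds could trend either way.

Finally, I'll sum the fitted inputs, predict withheld motion at several speeds, and compute ΣR(θ)cos(θ)/ΣR(θ) from peak responses R at angles θ from preferred. Equalizing each property in turn will show its contribution.

This reasoning comes from feedforward models, so that prediction is my check. Unsampled inputs and inhibition remain open, and any tuned unit needs testing with motion.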